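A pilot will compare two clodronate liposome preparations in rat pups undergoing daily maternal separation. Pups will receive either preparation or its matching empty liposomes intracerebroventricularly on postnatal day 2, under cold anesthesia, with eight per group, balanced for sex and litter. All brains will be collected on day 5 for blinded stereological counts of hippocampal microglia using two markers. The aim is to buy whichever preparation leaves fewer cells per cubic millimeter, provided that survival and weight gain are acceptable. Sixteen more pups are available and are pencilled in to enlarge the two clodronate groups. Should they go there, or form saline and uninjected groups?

The counts will register marker-positive cells per cubic millimeter of hippocampus on day 5, and the lower density will be taken to identify the better preparation. That requires lost staining to represent lost cells, and the two clodronate groups to differ only in what was injected. Two markers make simple loss of expression a less likely explanation, blinded stereology limits counting bias, and sex and litter are balanced. Three days is also a reasonable interval for clodronate to act.

Cold anesthesia, needle injury and maternal separation could each alter microglia, but every pup experiences them, so they do not favor either product. The liposomes themselves could recruit or activate cells, perhaps differently between formulations. The matching empty groups will show such a difference and establish whether adding clodronate lowers density. Tissue swelling could also lower density, although it would have to be large and unequal to reverse a substantial difference in depletion.

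What remains unshown is that pups given empty liposomes resemble untouched pups. Saline and uninjected groups would address that by separating the effects of lipid from those of the injection procedure. This could matter in a later experiment about how microglia contribute to the consequences of separation. The purchase does not depend on it, however. Whatever density those groups showed, the same preparation would still leave fewer cells. Survival and weight gain can be judged against ordinary welfare limits and the empty groups, and poor outcomes would be unacceptable whichever component caused them.

The uncertainty that could change the purchase is variation among treated pups, since ventricular delivery at this age is uneven and some animals may die. Going from eight to sixteen per clodronate group reduces the standard error of their difference by nearly 30 percent and gives a better view of tolerability. Put the sixteen pups into the two clodronate groups, as pencilled in.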